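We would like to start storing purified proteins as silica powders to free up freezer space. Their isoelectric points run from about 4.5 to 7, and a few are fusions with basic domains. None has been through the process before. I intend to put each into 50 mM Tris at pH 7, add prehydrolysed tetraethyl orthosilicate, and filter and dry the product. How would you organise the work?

Give each protein a small buffer comparison before risking its stock. An acidic protein can yield virtually no collectable powder in Tris, and a basic domain does not guarantee success. That is known for Ag85b and its near-neutral fusion, both of which are captured almost entirely in glycine. For your proteins, a low isoelectric point is a warning rather than a cutoff.

Set up pairs of 1 mL tubes at 1 mg/mL in your Tris and in 50 mM glycine at pH 7.4, plus tubes without protein. Add the precursor at 1:50, record the pH, and wait an hour. Pellet at 14,500 × g and rinse with 200 µL of water. Measure protein in each supernatant and rinse against buffer-matched standards. Do not score by eye, since an additive such as magnesium can increase the solid while most protein remains uncaptured.

Before scaling up at the recorded pH, verify retention on a 0.7 µm filter. Keep Tris wherever protein is captured and released intact, and move to glycine where Tris leaves much behind. If neither works, try 20 mM calcium chloride in Tris.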